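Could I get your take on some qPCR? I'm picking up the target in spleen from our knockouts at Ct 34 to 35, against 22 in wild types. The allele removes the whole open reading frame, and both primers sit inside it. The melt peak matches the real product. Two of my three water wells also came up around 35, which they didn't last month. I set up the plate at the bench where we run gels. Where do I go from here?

This is almost certainly PCR product carried over from the gel bench. Your knockouts have no template for these primers, and their signal matches the water wells, several thousandfold below wild type. Stray amplicon would also give the correct melt peak.

1. Move setup to an area that never sees PCR products, with separate pipettes, filter tips and a clean coat. Treat surfaces and racks with fresh 10% bleach for 10 minutes, then rinse, since ethanol won't destroy DNA.

2. Replace the water, working primers and opened master mix, which is quicker than finding the culprit.

3. Run six to eight water wells and one wild-type positive, loaded last. If the blanks are clean, repeat your samples with no-RT controls.

4. If the blanks still amplify, reorder the primers, ideally for a different part of the deleted region so the old amplicon cannot amplify. If only the knockouts do, remake the cDNA, and re-extract the RNA if that fails.

Your results already support the knockout, so you just need a clean run to report it as not detected. Keep finished plates sealed from now on. A dUTP/UNG mix also helps prevent a recurrence, though it won't remove old product made without dUTP.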